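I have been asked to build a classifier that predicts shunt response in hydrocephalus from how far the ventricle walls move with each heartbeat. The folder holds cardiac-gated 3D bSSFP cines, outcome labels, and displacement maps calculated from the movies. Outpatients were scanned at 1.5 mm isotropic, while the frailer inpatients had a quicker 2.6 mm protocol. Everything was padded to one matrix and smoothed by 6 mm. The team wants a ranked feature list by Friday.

Voxel size tracks frailty here, so my classifier could learn the protocol. Phase-based optical flow can overestimate displacement beyond roughly 1.8 mm, even with matrix and smoothing matched. It reads motion from intensity changes, so I cannot count on voxels mixing tissue and fluid to average movement down. I will train on the 1.5 mm scans and restrict my claims to outpatients. The evidence is only qualitative, leaving me no rescaling factor. Before adding inpatients, I need volunteers scanned both ways, with differences no greater than those between repeat scans.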